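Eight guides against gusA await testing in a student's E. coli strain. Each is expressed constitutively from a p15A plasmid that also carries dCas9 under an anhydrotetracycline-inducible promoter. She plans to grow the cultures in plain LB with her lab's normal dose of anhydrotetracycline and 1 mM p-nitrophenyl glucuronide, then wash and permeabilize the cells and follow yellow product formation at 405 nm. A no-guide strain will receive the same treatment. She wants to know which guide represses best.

**Which detail decides whether she can induce as planned?** Her dCas9 inducer is anhydrotetracycline, which is not a sugar and does not cause catabolite repression.

**When would induction spoil this assay?** Trouble arises when dCas9 is driven by pBAD, because 0.2% arabinose can lower GusA regardless of the guide. There, one starts without arabinose and relies on leaky expression. Her cultures receive no added sugar.

**How should she proceed?** She should induce normally, divide each linear rate by cell volume and OD600, and rank the guides by control activity divided by guide activity.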